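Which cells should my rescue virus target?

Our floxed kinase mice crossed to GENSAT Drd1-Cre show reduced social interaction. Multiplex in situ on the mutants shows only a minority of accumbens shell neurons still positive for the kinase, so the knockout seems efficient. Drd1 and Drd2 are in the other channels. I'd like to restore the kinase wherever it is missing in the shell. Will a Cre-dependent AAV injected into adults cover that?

Possibly not. The virus follows adult Cre expression, whereas this driver can leave most shell D2 neurons without the floxed gene's mRNA too. Evidence is limited, so check your cross before ordering. Repeat the staining with Cre-negative and germline-null brains, because about a fifth of cells can look positive even with the targeted exons gone. Calculate (mutant − null) / (Cre-negative − null) from D1 and D2 positive fractions separately. If D2 retention is well below one, full restoration must cover both types, and a D1-only rescue tests just whether restoring those cells suffices.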